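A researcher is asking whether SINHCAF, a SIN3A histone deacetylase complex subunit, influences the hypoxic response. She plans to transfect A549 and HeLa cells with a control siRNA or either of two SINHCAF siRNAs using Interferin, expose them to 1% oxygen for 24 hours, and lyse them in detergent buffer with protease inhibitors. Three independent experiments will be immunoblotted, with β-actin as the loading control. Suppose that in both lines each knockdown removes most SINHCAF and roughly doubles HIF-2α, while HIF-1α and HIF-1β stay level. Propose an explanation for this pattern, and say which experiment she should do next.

The pattern suggests that SINHCAF normally restrains HIF-2α selectively. Since SIN3A complexes repress transcription by deacetylating histones, the simplest explanation is that SINHCAF helps the complex repress EPAS1, the gene encoding HIF-2α. Losing it would yield more transcript, and hence more protein once hypoxia slows degradation. A general defect in the shared prolyl hydroxylase and VHL pathway would be expected to raise HIF-1α too.

Could the siRNA treatment itself be responsible? Transfection stress is shared by the control siRNA cells, and off-target silencing would require two different sequences to produce the same selective increase by accident, in both lines. That is unlikely, so the effect can reasonably be assigned to loss of SINHCAF.

She should next measure EPAS1 mRNA and pre-mRNA by RT-qPCR after knockdown, in normoxia and hypoxia, with HIF1A for comparison. A selective rise would support increased transcription and lead on to ChIP for SIN3A and histone acetylation at the promoter, whereas unchanged RNA would point to translation or protein stability. Repression of EPAS1 by SINHCAF stands as the working model.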